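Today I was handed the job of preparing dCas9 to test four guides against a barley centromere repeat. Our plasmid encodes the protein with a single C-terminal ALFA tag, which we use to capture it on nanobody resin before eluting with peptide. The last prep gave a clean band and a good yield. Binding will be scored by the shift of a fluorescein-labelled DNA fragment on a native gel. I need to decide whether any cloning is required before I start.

Would more tags help me? They would if I were staining nuclei with an anti-ALFA nanobody-Fc fusion and a fluorescent secondary antibody, where six per terminus give roughly double the signal of three per terminus. But my fluorescence comes from the DNA fragment. The tag is only a purification handle, and one copy already does that job, so extra copies cannot brighten my bands. I'll use the plasmid unchanged, titrate each complex against a fixed amount of DNA, include a no-guide lane, and calculate fraction bound as shifted signal divided by total signal.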